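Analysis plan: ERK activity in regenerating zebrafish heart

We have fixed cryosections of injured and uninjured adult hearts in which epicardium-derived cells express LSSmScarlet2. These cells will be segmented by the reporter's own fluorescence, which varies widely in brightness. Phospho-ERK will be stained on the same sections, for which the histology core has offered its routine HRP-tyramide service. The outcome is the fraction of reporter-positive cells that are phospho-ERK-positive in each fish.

Sections will be processed without a hydrogen peroxide block, and the core will be told this in writing. Routine tyramide staining usually starts with one, but even 0.3% for 15 minutes at room temperature can extinguish LSSmScarlet2. Total loss would remove our denominator, and partial loss would restrict it to strong expressers.

The detection method will be settled on spare sections in the following order.

1. We will try unamplified staining first. Sections will receive three 5-minute PBS washes, one hour in 5% normal serum with 0.3% Triton X-100, the primary, further washes and a far-red fluorescent secondary. If phospho-ERK can be scored, we will adopt this method.
2. If amplification is required, we will pilot tyramide with the block omitted. A section given tyramide but no HRP conjugate will show whether endogenous activity, including that of trapped blood, interferes with scoring.
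3. Tyramide buffer typically contains 0.0015–0.003% peroxide itself. Because reporter survival at that dose is unknown, we will keep development brief and image before and after it.
4. If background makes a block unavoidable, we will identify cells with a validated anti-reporter antibody from a different host species than the phospho-ERK primary. Failing that, we will image the reporter first and register those images to the stained ones.

Published evidence is limited and gives neither a safe dose nor the loss expected in fixed heart. We will therefore image the same cells before and after the complete protocol at identical settings, alongside a buffer-only section, and calculate:

Retention = (cell intensity after − background after) / (cell intensity before − background before).

Native fluorescence after staining will be used only if retention is close to that of the control and the number of detectable cells, particularly faint ones, is preserved. We will then divide double-positive cells by all reporter-positive cells for each fish.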